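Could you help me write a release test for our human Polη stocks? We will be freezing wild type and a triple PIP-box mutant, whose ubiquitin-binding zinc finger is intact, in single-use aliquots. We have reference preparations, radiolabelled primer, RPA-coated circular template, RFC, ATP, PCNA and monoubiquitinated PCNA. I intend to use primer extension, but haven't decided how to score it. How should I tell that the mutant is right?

Before choosing a score, consider that the protein your mutant can no longer grip also sits on the material it must work on. In that arrangement, losing the interaction need not return activity to baseline, since any hindrance from the partner remains. Loaded PCNA appears to restrict access to the primer end, an obstacle that wild type overcomes using its internal boxes, PIP1 and PIP3. A test demanding "no response" would reject your correct mutant.

Build the test around inhibition. The triple mutant extends less with either form of PCNA than without it, and the zinc finger gives stimulation only when at least one PIP box remains.

Use 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and 20 nM PCNA trimer, in 50 mM NaCl and 10 mM magnesium chloride, for 10 minutes at 30°C. Judge catalytic activity from the no-PCNA lane against your reference. Then express extension with each clamp as a ratio to that lane, requiring values above one for wild type and below one for the mutant. The evidence for this pattern is qualitative, so set numerical limits from replicates of your verified preparations.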